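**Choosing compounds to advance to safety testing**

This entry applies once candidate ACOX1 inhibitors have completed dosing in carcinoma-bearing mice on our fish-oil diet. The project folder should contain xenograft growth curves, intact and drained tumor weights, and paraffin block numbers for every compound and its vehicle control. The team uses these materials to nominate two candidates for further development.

1. Postpone ranking by size, because fluid, necrosis and possibly stroma can replace killed cells and disguise an active compound.
2. Stain at least three evenly spaced levels for pan-keratin and nuclei, with adjacent H&E, since dead debris can retain keratin.
3. Score whole sections blind, including torn ones, because selecting fields hides cell loss.
4. Multiply drained weight by the fraction of tissue area occupied by intact, non-necrotic, keratin-positive cancer cells. Rank compounds by this burden relative to vehicle, since it estimates surviving cancer.
5. Inspect composition wherever size disagrees, because the bias remains poorly quantified.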